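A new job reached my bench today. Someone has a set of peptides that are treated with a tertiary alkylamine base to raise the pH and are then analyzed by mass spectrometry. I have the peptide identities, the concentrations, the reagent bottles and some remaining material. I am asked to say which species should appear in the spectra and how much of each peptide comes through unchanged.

What catches my eye is that free peptide amines are meeting a trialkylamine. The base looks unreactive, but it can carry its corresponding aldehyde, which condenses with N-termini and loses water. New bottles, distillation and dry solvent do not guarantee protection, and neither does mild pH. Predicting only the parent could leave peaks misassigned and overstate the unchanged fraction.

First, I will identify the base. Trimethylamine brings formaldehyde and adds 12.000 Da per site, triethylamine brings acetaldehyde and adds 26.016 Da, and tripropylamine brings propionaldehyde and adds 40.031 Da.

Next, I will multiply amine concentration by aldehyde fraction and compare that with the peptide concentration. For tripropylamine, a tentative 0.05–0.07% means 50–70 µM aldehyde from 100 mM base. That describes exposure, not yield, and old aqueous stocks may be worse.

I will look for both parent and adduct, separated in m/z by the shift divided by charge, using a variable N-terminal modification. Accurate mass will confirm composition, while shifted b ions with unchanged y ions will confirm the site. Lysine might react too.

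The step that changes the outcome most is pretreatment. I will add n-propylamine at 7–9 mol% of the trialkylamine and leave the solution for 20 minutes at room temperature before peptide goes in. If amine-reactive labeling is planned, I will consider another base, because the scavenger would compete.

Then I will compare peptide with no base, untreated base and pretreated base, expecting adduct only in the second. Authentic aldehyde added to peptide gives a positive control. To examine the bottle itself, I will request headspace GC-MS, since proton NMR can miss traces and Schiff's color test is pH-sensitive and only qualitative.

Finally, I must measure abundance myself. The evidence rests mostly on a few peptides in molar amine, and millimolar yields may be small. Workup may reverse some adduct, although it can survive acidic LC-MS.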